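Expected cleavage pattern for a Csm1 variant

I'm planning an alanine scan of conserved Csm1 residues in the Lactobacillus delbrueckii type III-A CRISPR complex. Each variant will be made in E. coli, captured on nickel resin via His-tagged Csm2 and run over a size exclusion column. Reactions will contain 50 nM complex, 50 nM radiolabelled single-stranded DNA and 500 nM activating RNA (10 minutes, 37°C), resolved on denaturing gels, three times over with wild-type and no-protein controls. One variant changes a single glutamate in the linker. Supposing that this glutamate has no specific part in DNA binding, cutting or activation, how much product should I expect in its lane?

When activating RNA pairs with the crRNA in a type III-A complex, it changes the conformation of Csm1 and switches on single-stranded DNA cleavage by the HD domain. At 500 nM, the RNA is in tenfold excess over the complex, so the product formed in ten minutes mainly reflects how much functional complex is present and how well it binds and cuts DNA.

A substitution could lower cleavage without the residue having a specific role if it unfolded Csm1 or prevented assembly. That would require this glutamate to be structurally important, whereas linker glutamates are usually exposed to solvent and tolerate replacement by alanine, and conservation alone does not make such a collapse likely. The purification also selects for assembly. Because the tag is on Csm2, Csm1 is recovered through its association with the complex, and size exclusion then removes aggregates and free subunits. A serious assembly defect would be evident during preparation, while a merely lower yield is offset by using 50 nM complex in every reaction.

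You should therefore expect about as much product as in the wild-type lane. The variant should show similar depletion of full-length DNA and the same pattern of shorter fragments, within the scatter of your three repeats, while the DNA in the no-protein lane remains intact.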